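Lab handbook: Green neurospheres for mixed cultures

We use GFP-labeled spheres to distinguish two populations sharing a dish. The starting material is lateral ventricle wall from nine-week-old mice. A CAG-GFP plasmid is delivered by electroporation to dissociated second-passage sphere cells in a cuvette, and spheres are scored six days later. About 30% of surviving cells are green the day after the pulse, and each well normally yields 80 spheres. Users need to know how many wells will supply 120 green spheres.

1. Scale the plating by the measured transfection efficiency. The starting estimate is 120/(0.30 × 80), or five wells. Add a couple of spares, because plasmid is diluted as cells divide.

2. Keep the existing delivery method. Efficiency becomes misleading when plasmid is electroporated from the ventricle of an intact adult brain, where it mostly enters the ependymal layer and misses the sphere-forming lineage. Here the sphere cells themselves are suspended with the DNA, so that anatomical selection is absent. There is no need for tamoxifen-induced GFAP-CreERT2 mice.

3. Plate at the usual density of viable cells, alongside a control pulsed without DNA. Counting live cells corrects for losses during the pulse, and the control establishes background fluorescence.

4. On day six, count green spheres above a size threshold chosen beforehand. A fixed threshold keeps small clumps from inflating the yield.

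5. Passage a sample to confirm self-renewal, and use the remaining spheres as planned. Substitute the observed green sphere fraction for 0.30 next time, since it includes any loss of signal during growth.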